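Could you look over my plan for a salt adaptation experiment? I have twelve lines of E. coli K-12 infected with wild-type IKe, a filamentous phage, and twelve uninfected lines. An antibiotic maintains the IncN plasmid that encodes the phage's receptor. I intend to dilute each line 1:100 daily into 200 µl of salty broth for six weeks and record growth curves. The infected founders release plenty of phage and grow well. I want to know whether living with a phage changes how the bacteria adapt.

Add a few uninfected cells at every transfer, and test for the phage directly. Otherwise, many of your infected lines could spend much of the experiment without it.

Your antibiotic keeps the receptor plasmid, but it does not select for IKe. In the related phage M13, genome copies and phage output fall as infection becomes established, and phage-free daughters arise. Most lines can lose it within weeks, even if infection initially helps growth. Fresh hosts probably prevent this by supporting new infections, although host resistance may also contribute to loss.

1. Pilot several supplements, such as 0%, 0.1%, 1% and 10%, and choose the lowest that retains phage. About 1% can work for M13, but the minimum is unknown and IKe may differ. Large supplements replace too much of your evolving population.
2. For each transfer, grow the uninfected, plasmid-bearing ancestor overnight in the same medium. Always start from frozen stock so that it does not evolve.
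3. For 1%, dilute that culture 1:100. Combine 2 µl of it with 2 µl of the previous whole culture and 196 µl of medium.
4. Check the fraction with f = A/(A + E), where A and E are the ancestral and transferred cell numbers, each found as volume times density. Adjust the dilution if the undiluted cultures differ in density.
5. Supplement the uninfected lines equally, since the added cells also bring ancestral genes.
6. Every five passages and at the end, filter a sample of each line. Spot 2 µl on a 0.7% agar overlay seeded with susceptible ancestor. Include the controls to catch cross-contamination.
7. Follow negative spots with PCR for phage genes, since defective or integrated genomes can persist. Positive spots show production, but not how many cells are infected.
8. Test the evolved phage's effect on the ancestor, which it may harm even when its own hosts thrive.

Never score infection from the growth curves, because fast growth can outlast the phage.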